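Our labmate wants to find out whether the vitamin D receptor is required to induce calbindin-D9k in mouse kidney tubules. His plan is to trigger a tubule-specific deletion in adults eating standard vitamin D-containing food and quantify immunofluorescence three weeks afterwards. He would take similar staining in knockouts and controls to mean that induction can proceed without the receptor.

He should first check whether diet can lower and restore calbindin in control kidneys and, if it can, delete the receptor while the mice are depleted. His present plan removes the receptor from cells that already express the target, so any remaining signal would not show that they can induce it.

The reason for concern comes from vessels in two mouse brain regions. There, much Stra6 staining remains weeks after endothelial RARγ is deleted on chow. When deletion comes during vitamin A deprivation, a week of refeeding produces hardly any. That does not establish a benefit for vitamin D in kidney, but it makes a pilot worthwhile.

The pilot should compare continuously supplied, depleted and refed controls, with blood calcium monitored, and work out its own timing. Given a clear fall and recovery, he should deplete both genotypes, trigger deletion, and refeed half of each. Induction is the refed signal minus the depleted signal, and the genotype comparison applies to that refeeding interval.

We should approve the dietary pilot now and hold the knockout cohort until it is read.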